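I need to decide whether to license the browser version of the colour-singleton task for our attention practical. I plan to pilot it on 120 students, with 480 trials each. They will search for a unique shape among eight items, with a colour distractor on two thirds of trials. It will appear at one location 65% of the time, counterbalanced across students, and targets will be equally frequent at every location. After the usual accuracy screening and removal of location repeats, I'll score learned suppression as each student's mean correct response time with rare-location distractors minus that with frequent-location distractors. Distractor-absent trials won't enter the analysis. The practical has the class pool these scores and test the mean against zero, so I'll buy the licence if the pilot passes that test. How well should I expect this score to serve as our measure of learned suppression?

Your design gives each student 320 distractor trials, with 208 at the frequent location and 112 elsewhere. Removing location repeats will cost mostly frequent-location trials, but should leave roughly a hundred in each condition. If response times vary by about 200 ms within a student, each score will have an error of around 30 ms. That is noisy for an individual, but across 120 students the mean should be precise to a few milliseconds, ample for an effect of a few tens.

The main subtlety is where the target can fall. When the distractor occupies the frequent location, the target cannot be there, whereas on rare-location trials it sometimes is. If students suppress that location, those targets will be found more slowly, raising the rare-location mean. Your score therefore combines easier rejection of distractors with slower selection of targets at the suppressed place. That would matter if you wanted to isolate distractor filtering, but both are consequences of the learned suppression you want to demonstrate. Without a bias against that location, the imbalance should not produce a positive mean.

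The other explanations are reasonably well covered. Counterbalancing prevents a naturally easy screen position from masquerading as learning, and equal target frequencies remove any overall reason to expect targets elsewhere. Dropping repeats removes the strongest short-term priming. Some influence of earlier trials may remain, but I would expect it to be small beside the sustained bias.

Browser and keyboard delays should affect both intermixed conditions alike, so constant lags cancel and jitter adds a little noise. Nor do you lose anything by omitting distractor-absent trials, since subtracting the same baseline from both means would leave their difference unchanged.

I am fairly confident that the score will serve well as a class-level measure of learned suppression, and an effect of the expected size should be detectable even in a class of a few dozen. Your pilot tests the same software, score and analysis that the practical will use. Run it as planned, and buy the licence if the mean is reliably above zero.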